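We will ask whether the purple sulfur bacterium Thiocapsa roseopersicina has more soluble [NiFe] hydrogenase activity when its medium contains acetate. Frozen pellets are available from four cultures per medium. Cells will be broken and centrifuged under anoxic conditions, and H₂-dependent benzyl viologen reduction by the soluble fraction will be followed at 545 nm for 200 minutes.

The analysis will use extracts that have been desalted and then given reduced glutathione. Excluding air may be insufficient by itself. Untreated cyanobacterial extract can stall within about half an hour, whereas the combined treatment can roughly double its peak rate and sustain activity for hours.

We will pass 0.5 mL of supernatant through a 5 mL desalting column equilibrated with anoxic 50 mM phosphate, pH 6.8, containing 10% glycerol. After measuring the eluted protein, we will adjust it to 0.5 mg/mL with 2.5 mM fresh reduced glutathione, still anoxically. One volume will go into ten volumes of H₂-equilibrated buffer, giving 1 mM dye.

The primary outcome will be the steepest blank-corrected 30-minute rate per mg of protein. Rates at 0–30 and 120–150 minutes will describe lag and persistence. A glutathione-only control will test for chemical dye reduction.

The supporting evidence covers just one cyanobacterial species. Before comparing media, we will therefore assay one Thiocapsa extract untreated, desalted, and desalted with glutathione, and revise the preparation if the treatment does not help.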